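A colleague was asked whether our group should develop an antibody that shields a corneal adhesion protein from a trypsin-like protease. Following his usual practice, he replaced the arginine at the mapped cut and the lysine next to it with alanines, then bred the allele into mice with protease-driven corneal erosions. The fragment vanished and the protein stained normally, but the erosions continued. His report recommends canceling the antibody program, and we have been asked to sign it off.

The report cannot yet support cancellation. Two substitutions can leave an adhesion protein nearly functionless despite normal staining or dimerization, so these mice may have exchanged one cause of erosion for another.

First examine homozygotes outside the disease model, together with wild-type animals and knockouts of the substrate and of the protease. Compare survival, corneal histology and fluorescein uptake. A substrate-null pattern voids the rescue experiment. A protease-null pattern suggests that some cutting is beneficial, which also matters for the antibody.

Rebuild the allele with only the P1 arginine changed to glutamine, and vet it identically. The lysine edit may have contributed little and is justified only by substantial residual cleavage. Quantify protection in disease-background corneas as (r_disease − r_knockin) / (r_disease − r_healthy), taking each r as cleaved over intact protein on the same blot.

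Read the outcome before the allele's own defects begin. If erosions remain, measure substrate abundance and delete the protease. Healing without a further cleavage reduction would favor another target. The preference for one substitution derives from one protein, so let these controls decide the funding.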